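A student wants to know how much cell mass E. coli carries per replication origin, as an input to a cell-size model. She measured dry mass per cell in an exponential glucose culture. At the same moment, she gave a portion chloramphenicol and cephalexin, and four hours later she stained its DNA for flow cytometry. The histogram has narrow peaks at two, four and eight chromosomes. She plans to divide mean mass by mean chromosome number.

**Which way could her answer be wrong?**

It could be too low. Chloramphenicol stops translation promptly but permits initiation for longer than rifampicin, inflating her denominator, perhaps by a quarter.

**Don't narrow peaks validate the count?**

No, because the extra rounds also finish. She has an upper bound on origins, and therefore a lower bound on mass per origin.

**What should she do?**

She should recount after four hours in rifampicin (300 µg/ml) plus cephalexin (36 µg/ml). Laboratories disagree about this bias, so she should check it by giving half the culture her original treatment.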